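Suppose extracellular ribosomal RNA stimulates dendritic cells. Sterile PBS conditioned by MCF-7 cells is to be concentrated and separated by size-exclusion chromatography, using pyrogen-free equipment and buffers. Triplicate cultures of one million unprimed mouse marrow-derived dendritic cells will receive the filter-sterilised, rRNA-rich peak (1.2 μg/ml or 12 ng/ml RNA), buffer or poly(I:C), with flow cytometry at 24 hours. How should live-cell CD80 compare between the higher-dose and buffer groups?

Assuming 1 ml cultures, your higher dose supplies about 1.2 pg of RNA per cell, or roughly 300,000 ribosomes' worth, against 3,000 at the lower dose. Even 1% uptake would deliver thousands of long RNAs to each cell's endosomes. Their RNA sensors need no priming to induce CD80.

The first question is whether the RNA lasts long enough. Serum ribonucleases can cut naked RNA within seconds to minutes, while uptake takes minutes to hours. However, RNA in a native, high-molecular-weight peak is probably partly protected by ribosomal proteins, and TLR7 can respond to fragments. Nor must it survive for 24 hours, since CD80 stays elevated well after the initial signal. Even a 90% loss would leave ten times your nominal lower dose, so degradation is more likely to weaken the response than erase it.

Endotoxin could also raise CD80, at roughly 0.1 ng/ml or above. With sterile mammalian cultures and pyrogen-free materials, there is no evident source for that much, even after concentration. Proteins and vesicles eluting with the RNA are more plausible contributors, although they would affect attribution without reversing the comparison.

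Finally, CD80 induction saturates, while injury from a concentrated stimulus can keep increasing. The dose is only a few micrograms of ribonucleoprotein per millilitre, and unprimed cells are less prone to inflammasome-driven death, so the amount alone does not predict wholesale killing. Moderate losses would leave plenty to analyse, but around 90% death would leave a heavily selected population. Your viable counts will show this, in which case the lower dose becomes the informative one.

On your premise, I expect higher live-cell CD80 at 1.2 μg/ml than with buffer, in both fluorescence intensity and the proportion of CD80-high cells. The increase need not match poly(I:C) or scale with the hundredfold dose difference.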